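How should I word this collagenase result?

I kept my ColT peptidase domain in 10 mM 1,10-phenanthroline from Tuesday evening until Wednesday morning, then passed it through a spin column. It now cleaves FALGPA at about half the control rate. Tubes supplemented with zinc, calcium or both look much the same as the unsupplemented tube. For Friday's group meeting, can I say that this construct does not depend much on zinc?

That statement would mistake irreversible inactivation for zinc independence. Overnight phenanthroline can leave this domain unable to regain lost activity with either metal or both. Distortion of the zinc site is one possible reason, but it is untested. The surviving activity does not establish independence either, since some molecules may shield their metals.

Start again with fresh protein and 10 mM EDTA overnight at 4 °C, including a chelator-free control. Exchange both into 250 mM Tricine, 400 mM NaCl, pH 8.2. At 0.1 mg/ml, incubate aliquots for 30 minutes at 4 °C with nothing, 10 µM ZnCl₂, 10 mM CaCl₂, or both salts. Measure in matching buffers and express rates relative to the control with both salts.

EDTA also leaves appreciable activity, but zinc and calcium together should lift it a few-fold. For a lower floor, assay another stripped aliquot with 1 mM EDTA in the cuvette.

Not every lab sees this difference, so test the two chelators side by side. On Friday, call your present result inconclusive.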